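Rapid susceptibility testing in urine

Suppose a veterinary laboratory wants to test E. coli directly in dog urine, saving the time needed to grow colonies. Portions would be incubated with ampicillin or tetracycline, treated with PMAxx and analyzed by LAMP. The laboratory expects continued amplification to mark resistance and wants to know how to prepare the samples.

The usual approach is to choose one staining recipe that separates live from heat-killed cells, but this says nothing about cells exposed to a drug. In broth, Gram-negative enhancer makes resistant E. coli read as susceptible to ampicillin, while dye alone makes susceptible cells read as resistant to tetracycline. The default is therefore dye alone for ampicillin and dye with enhancer for tetracycline.

That pairing works for particular strains in broth and for cells washed from protease-treated spiked milk. Urine requires its own check.

Spike separate portions with known resistant and susceptible strains. Incubate each for 30 minutes at 37°C without drug, with 16 µg/mL ampicillin, or with 8 µg/mL tetracycline. Divide every portion between 25 µM PMAxx alone and the same dye with 1× enhancer. After 10 minutes of darkness and 10 minutes of light on ice, extract and amplify.

For each drug, adopt the recipe that silences only exposed susceptible cells, falling back on broth microdilution if neither does. Thereafter, include both drug-exposed strains in every run and issue results as presumptive.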